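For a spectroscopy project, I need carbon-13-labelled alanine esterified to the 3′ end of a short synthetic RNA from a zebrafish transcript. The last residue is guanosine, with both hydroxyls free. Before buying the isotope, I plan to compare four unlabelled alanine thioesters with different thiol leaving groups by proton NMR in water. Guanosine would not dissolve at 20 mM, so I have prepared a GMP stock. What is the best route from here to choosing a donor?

Go back to guanosine and lower its concentration. GMP solves the solubility problem at the cost of much of the reactivity you want to measure. Its phosphate monoester carries more charge than the phosphodiester joining your last residue to the chain, and that is thought to raise the diol's pKa. Diesters behave much like nucleosides in this reaction, so GMP could lead you to reject a perfectly usable donor.

First, prepare guanosine at 2 mM in 0.5–1 M MES, pH 6.5. This is near its solubility limit, so make sure the sample stays clear at room temperature. Leave it unprotected, as very little acylation occurs at the 5′-hydroxyl. Include each thioester at 200 mM, with its amine free. N-acylated versions will not work.

Second, record spectra over at least 24 hours, allowing extra scans for the dilute acceptor. The yield is the H1′ area of the 2′-ester plus the 3′-ester plus the bis-ester, divided by that of all guanosine species. Simple alanine thioesters typically convert about 20–25% of a nucleoside, which gives you a rough guide.

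Third, verify the site with 2′-deoxy and 2′,3′-dideoxy nucleosides, expecting only traces of ester. Add a tube of GMP at 2 mM too. Agreement between laboratories is imperfect, and this will show whether the phosphate suppresses the reaction in your hands.

Fourth, anneal a dye-labelled copy of your RNA to a complement and try the better donors on it. Without the complement, internal 2′-hydroxyls would also take up alanine, placing your isotope at unwanted sites. Use the end geometry you intend for spectroscopy, because overhangs affect yield.

Finally, analyse the reactions on a chilled denaturing gel at about pH 5 to limit ester loss. Run a duplex with a 3′-phosphorylated labelled strand as a nearly blank control. If two donors were close by NMR, let this gel decide between them.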